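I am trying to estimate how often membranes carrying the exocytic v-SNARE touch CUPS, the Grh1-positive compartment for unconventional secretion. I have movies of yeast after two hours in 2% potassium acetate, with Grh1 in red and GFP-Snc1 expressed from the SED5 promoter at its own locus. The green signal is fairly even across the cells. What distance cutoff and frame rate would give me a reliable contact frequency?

Refilm with GFP-Snc2, expressed the same way, before choosing any cutoff. Weakly expressed Snc1 is diffuse in almost all acetate-starved cells, so you would miss real contacts, whereas Snc2 remains bright on the remodeled trans-Golgi network and small structures. Verify the large puncta in a companion strain with Drs2-3xmCherry, an integral marker, because starvation can dislodge peripheral ones. That also tests a pattern known from only one background. Then collect whole-cell stacks roughly every ten seconds, set the cutoff near your optical resolution, and expect brief contacts in a small minority of cells.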